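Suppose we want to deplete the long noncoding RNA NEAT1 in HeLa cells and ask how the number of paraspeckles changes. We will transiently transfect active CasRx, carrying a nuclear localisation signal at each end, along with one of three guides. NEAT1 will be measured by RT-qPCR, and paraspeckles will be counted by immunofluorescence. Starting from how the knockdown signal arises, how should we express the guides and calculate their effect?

The qPCR signal reflects how much target survives. A transcript is cut only when it meets CasRx loaded with a matching guide, so knockdown depends on all three being in one place.

U6 guides for CasRx stay mostly in the nucleus. When protein and target are cytosolic, those guides perform less well, and a modified U1 cassette, whose capped guides reach the cytosol, is the better choice. Here, however, CasRx carries nuclear localisation signals, and NEAT1 is a nuclear RNA. Guide, protein and target already share a compartment, so the ordinary U6 design follows.

1. Choose three 23-nucleotide spacers complementary to separate parts of NEAT1, including the long isoform on which paraspeckles form. Avoid runs of four or more thymidines in the cloned spacer, which can terminate U6 transcription.
2. Clone each after the CasRx direct repeat in a U6 vector, and make a non-targeting guide in the same vector.
3. Transfect equal amounts of guide plasmid with a fixed amount of CasRx plasmid, in three independent replicates.
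4. After about 48 hours, extract total RNA, treat it with DNase, and measure long NEAT1 and a stable reference transcript. Fix parallel wells for imaging.

The calculation follows from the way PCR works. With efficient primers, each cycle doubles the product, so starting abundance is proportional to 2^(−Ct). Subtracting the reference Ct from the NEAT1 Ct gives ΔCt, which corrects for RNA input. Subtracting the non-targeting sample's ΔCt gives ΔΔCt, which isolates the effect of the spacer. The fraction remaining is therefore 2^(−ΔΔCt), and knockdown is one minus that fraction.

Finally, count paraspeckles per transfected nucleus and compare each guide with the control, looking for agreement between independent spacers. Go ahead with U6, and take the two strongest guides forward.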